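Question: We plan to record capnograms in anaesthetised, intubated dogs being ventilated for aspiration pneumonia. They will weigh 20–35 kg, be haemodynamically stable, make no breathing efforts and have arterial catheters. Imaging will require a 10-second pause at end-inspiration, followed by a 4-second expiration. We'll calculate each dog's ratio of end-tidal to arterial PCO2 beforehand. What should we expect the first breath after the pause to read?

Best answer: It's tempting to apply your ratio, but it will have been measured under constant cycling, and you want a prediction after a stop. In anything with fast and slow compartments, a steady shortfall may partly reflect lack of time. It needn't survive once time is allowed.

A patchily inflamed lung is likely to have such compartments. A pause probably lets their gas mix and approach venous PCO2, and a long expiration lets the slow ones contribute. I would therefore suspect that your ratio will predict too low a reading, and that you might mistake the excess for a sensor fault or sudden hypercapnia.

In adult humans, including those with non-severe ARDS, a 10-second hold and a 4-second expiration close essentially the whole average gap. The first exhalation is about 1–2 mm Hg above arterial (SD about 3), and assuming fixed dead-space dilution can underpredict it by 5 or more in ARDS. That evidence is limited, and the numbers may not carry over to dogs.

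To find out, record the ordinary value and draw arterial blood just before the pause. Read the end of the first exhalation, confirming a plateau, and calculate bias and scatter for both readings. If dogs behave similarly, the post-pause value should lie near arterial and above the ratio's prediction.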